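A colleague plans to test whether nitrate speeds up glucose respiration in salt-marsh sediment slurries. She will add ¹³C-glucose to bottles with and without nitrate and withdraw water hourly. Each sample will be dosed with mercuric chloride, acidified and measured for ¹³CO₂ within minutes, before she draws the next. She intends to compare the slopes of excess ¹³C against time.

The plan is sound. Signs of metabolism after poisoning are known from seagrass slurries given labelled sucrose, and I would allow for that in marsh samples too if they were stored with organic label still present. Hers are acidified and read within minutes, which leaves practically no time for extra ¹³CO₂ to form. Freezing matching portions to check storage would therefore add work for no benefit. She should take each reading as the value at sampling, fit one slope per bottle and compare the treatments as proposed.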